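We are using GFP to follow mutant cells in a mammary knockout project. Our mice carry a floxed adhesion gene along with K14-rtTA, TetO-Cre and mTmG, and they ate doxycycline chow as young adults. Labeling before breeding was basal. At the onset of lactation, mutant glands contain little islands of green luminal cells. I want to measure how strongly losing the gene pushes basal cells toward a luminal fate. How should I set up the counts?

A Cre reporter records that recombination happened in a cell or its ancestor, without recording when or in which cell type. Your driver can become active in luminal cells during pregnancy with no doxycycline, so the islands probably arose within the luminal lineage. They may have lost your gene there too.

Build the experiment around never-induced animals. For both mutants and mice with the gene intact, collect induced and never-induced groups carrying the driver, Cre and reporter, all at the same parity and day of lactation. The leak has only been described qualitatively, so measure it in each genotype.

For every mouse, score islands per unit of epithelium, cells per island and the percentage of luminal cells that are green. Within each genotype, subtract the never-induced mean from the induced mean, then compare those differences.

If mutants show no excess, you have no evidence of a fate switch. If they do, real conversion is possible, but you must still exclude rare luminal cells labeled while the mice were on the chow.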